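Can growing more cells leave you with less of what you built? Plasmids encoding bacterial anti-phage defences sometimes come out of a cloning strain inactivated. The functioning system possibly hurts that host, so colonies with damaged versions are the ones recovered.

Yeast engineered to depend on two overlapping pieces of an essential protein grow slowly. One night without plasmid selection can bring back the intact protein, probably as recombinants overtake the culture.

Both suggest that multiplication favours cells spared an engineered cost.

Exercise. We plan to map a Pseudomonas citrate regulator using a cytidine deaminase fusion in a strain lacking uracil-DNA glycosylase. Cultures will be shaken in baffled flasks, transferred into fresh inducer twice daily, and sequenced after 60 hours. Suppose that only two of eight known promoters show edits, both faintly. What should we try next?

Solution. Here too, altered cells must compete before being counted. Edits can be a load, like the defence system or split protein, so lightly edited cells may take over and make bound promoters seem unbound. Unlike the yeast's plasmids, scattered edits have no marker to select.

Look earlier before extending induction or rebuilding. Editing can reach its height at about 24 hours and then wane despite continued induction, probably because its carriers are outgrown. To find this fusion's optimum, induce at an OD600 near 1.0, dilute fivefold into inducer every 12 hours, and save pellets each time. Sanger-sequence the known promoters, and use the most edited time point for genome sequencing.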